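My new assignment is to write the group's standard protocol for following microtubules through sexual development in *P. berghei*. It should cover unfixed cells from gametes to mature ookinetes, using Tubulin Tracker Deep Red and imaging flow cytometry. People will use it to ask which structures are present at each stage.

I cannot prescribe direct staining throughout, because mature ookinetes barely take up the dye and would seem to have lost their microtubules. Through 4 hours, dye alone will do. At 24 hours, I will specify lysophosphatidylcholine at 250 µg/mL for 2 minutes, then a wash, then staining.

Users should record how many cells label, as some will stay dark even with normal arrays. The barrier's onset is unknown and results elsewhere are inconsistent, so I will have everyone try samples older than 4 hours with and without treatment.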